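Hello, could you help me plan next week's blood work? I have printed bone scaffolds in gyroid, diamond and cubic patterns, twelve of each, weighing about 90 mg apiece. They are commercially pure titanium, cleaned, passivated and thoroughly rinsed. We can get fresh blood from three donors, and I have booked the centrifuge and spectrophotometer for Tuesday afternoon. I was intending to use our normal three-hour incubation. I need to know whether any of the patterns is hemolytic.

Your three-hour assay suits these samples, and one afternoon should be enough. I would add a 24-hour incubation with its own controls if the scaffolds dissolved or traded ions with the buffer, as silicate bioceramics do, because an early pass can then hide substantial later damage. Passivated titanium is essentially inert under these conditions, so that concern does not apply.

Here is the plan.

1. Wash each donor's erythrocytes until the supernatant is clear, and make a 1% suspension in sterile phosphate-buffered saline. Keep the donors separate.
2. Allocate three scaffolds of each pattern to each donor. Cover each with 0.9 mL of suspension, checking that the pores fill and that the ratio of mass to volume stays constant.
3. Put the remaining three scaffolds of each pattern in buffer without cells. These blanks account for any loose printing powder.
4. For every donor, prepare a saline negative control and a water-lysed positive control, with the same cell number and final volume as the samples.
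5. Incubate everything together for three hours at 37 °C. Handle the tubes gently, since tumbling metal can break cells.
6. Pellet the cells, transfer the supernatants, and centrifuge those once more.
7. Read at 541 and 700 nm. Subtract the second reading from the first, and then subtract the corresponding blank to obtain A. Use plain liquid as the blank for the controls.
8. Work out hemolysis (%) = 100 × (A_scaffold − A_saline)/(A_water − A_saline), using that donor's controls. If a saline control shows appreciable lysis, redo that set with fresher cells.
9. Summarize each pattern by its mean and its spread across donors.

Treat values under 2% as non-hemolytic and values over 5% as hemolytic. If anything exceeds 2%, look for trapped powder or cleaning residue before blaming the geometry. If all three patterns pass, report them as non-hemolytic under the stated conditions and move on to your next test.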